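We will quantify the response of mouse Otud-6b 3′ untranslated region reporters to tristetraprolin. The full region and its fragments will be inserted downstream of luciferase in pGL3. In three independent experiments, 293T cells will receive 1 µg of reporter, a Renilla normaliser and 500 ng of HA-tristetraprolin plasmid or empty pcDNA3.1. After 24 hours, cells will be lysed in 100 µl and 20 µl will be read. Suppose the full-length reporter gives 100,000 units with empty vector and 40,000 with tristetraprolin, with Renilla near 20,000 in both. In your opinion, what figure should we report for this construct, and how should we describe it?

The firefly-to-Renilla ratio is 100,000/20,000, or 5, with empty vector and 40,000/20,000, or 2, with tristetraprolin. Relative activity is therefore 0.40. Reading one fifth of each lysate affects both conditions equally and needs no correction.

One concern is that abundant tristetraprolin might depress reporter expression regardless of the insert. Toxicity, poorer transfection or general suppression of expression should also lower Renilla, which is unchanged, and total plasmid mass is matched. A general effect is therefore an unlikely explanation.

An effect confined to the pGL3 promoter or firefly transcript would not cancel against Renilla. To explain the whole result, however, it would have to remove 60% of the firefly signal while sparing Renilla entirely. A smaller contribution is possible, but action through the inserted region is likelier for a protein that targets AU-rich 3′ untranslated regions. The fragments share the backbone, so any unresponsive fragment would settle the point, as would insert-free pGL3 if all respond. This bears on how much repression is assigned to the insert, while the measured response of the construct stays the same.

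The figure to report is 40% of the empty-vector control, equivalent to a 60% reduction or 2.5-fold repression, calculated within each experiment and then summarised across the three. A suitable description is that tristetraprolin co-expression reduced Renilla-normalised activity of the full-length Otud-6b 3′ untranslated region reporter to 40% of the pcDNA3.1 control in 293T cells at 24 hours. It should be called reporter activity, since luminescence does not separate mRNA decay from reduced translation.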